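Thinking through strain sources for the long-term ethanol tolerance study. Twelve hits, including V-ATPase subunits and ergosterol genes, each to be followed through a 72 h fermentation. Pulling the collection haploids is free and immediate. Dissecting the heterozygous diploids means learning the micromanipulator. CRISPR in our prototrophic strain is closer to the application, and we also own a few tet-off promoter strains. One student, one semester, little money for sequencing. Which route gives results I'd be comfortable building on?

I would build on CRISPR deletions in your prototrophic strain, using the collection haploids only for a two-week screen to choose the best four to six hits. Collection strains can carry suppressors or aneuploidy, and their auxotrophies affect fermentation and ethanol tolerance.

Keep three independent isolates per gene, confirm both the deletion junction and loss of the ORF by PCR, cure the Cas9 plasmid and freeze immediately. If your strain is diploid, make sure no copy remains. Agreement between isolates, plus rescue by the restored gene for your key hits, is a cheap substitute for genome sequencing.

Recover V-ATPase mutants on YPD buffered to pH 5.0 to 5.5, and confirm that they fail at pH 7.5. Standardize aeration and sterol supplements, which strongly affect ergosterol mutants. Both groups can be sick without ethanol, so include a low-sugar control, and follow weight loss and viability at 24, 48 and 72 hours with the parent in every run. If a collection strain is healthier than its gene predicts, it may be suppressed and your remake much sicker, so pilot the fresh strain's survival before scaling up and sample earlier if needed.

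If editing is not working after a month, switch to PCR-based drug-marker replacement in the same strain. Dissection is worth learning if a mutant keeps acquiring suppressors, since it gives fresh haploids and shows whether the phenotype follows the deletion. Reserve tet-off strains for essential genes or deletions too sick to assay, because repression may be incomplete over 72 hours.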